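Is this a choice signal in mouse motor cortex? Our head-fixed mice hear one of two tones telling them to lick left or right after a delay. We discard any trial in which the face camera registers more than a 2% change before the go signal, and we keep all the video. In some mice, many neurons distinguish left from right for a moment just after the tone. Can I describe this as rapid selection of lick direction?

Best answer: First find out whether the face already gives away the instruction. A jaw shift too small to trip your threshold can still go left on left trials, and its motor command or sensory feedback can look like selection.

Extract jaw position and luminance around the mouth, referenced to frames before the tone. A later reference can hide an early twitch. For each mouse separately, take only accepted trials and train a linear discriminant classifier to predict the instructed side from those traces, covering both tone and delay. Score it on held-out trials, then repeat with shuffled labels to see what chance produces. Pooling mice could conceal one that twitches.

Now compare the timing of motion and neural selectivity. If the burst occurs only in mice whose faces predict the side, report it as possibly movement-related, although that association doesn't prove cause. If it also occurs in mice whose motion is uninformative, base your claim on them. Even there, excluding jaw clenching that the camera cannot see takes electromyography.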